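A tube of citrated blood turns slowly on a mixer, awaiting a platelet count. As it turns, platelets clump and cease to be counted individually. After three hours, a normal count can look mildly low.

Protein-coated beads for antibody tests also change while waiting. Over weeks in the refrigerator, some give stronger signals and others weaker ones, probably because the proteins are unstable. In both cases, material that has been set aside goes on changing.

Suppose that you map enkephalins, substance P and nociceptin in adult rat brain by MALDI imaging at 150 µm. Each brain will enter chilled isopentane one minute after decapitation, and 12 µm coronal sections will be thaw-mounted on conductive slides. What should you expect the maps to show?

Here too the sample remains able to react before measurement, so its original forms can give way to later ones, although the mechanisms differ.

| Material | Opportunity | Change |
|---|---|---|
| Platelets | Mixing | Clumping |
| Bead proteins | Refrigeration | Probable deterioration |
| Neuropeptides | Dissection, probably thawing | Cleavage by peptidases |

Expect too little intact peptide and too many fragments. Nociceptin may seem absent, and enkephalins may nearly vanish from the caudate-putamen.

Freezing serves for the beads, but it only pauses peptidases, and does not preserve labile peptides even when started one minute after decapitation. Instead, start heating the whole, fresh brain at 95 °C in a conductive stabilizer within that minute, complete the cycle, and then freeze it. Many intact peptides give two- to sixfold more signal, nociceptin becomes visible, and the slight tissue damage is tolerable at 150 µm.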